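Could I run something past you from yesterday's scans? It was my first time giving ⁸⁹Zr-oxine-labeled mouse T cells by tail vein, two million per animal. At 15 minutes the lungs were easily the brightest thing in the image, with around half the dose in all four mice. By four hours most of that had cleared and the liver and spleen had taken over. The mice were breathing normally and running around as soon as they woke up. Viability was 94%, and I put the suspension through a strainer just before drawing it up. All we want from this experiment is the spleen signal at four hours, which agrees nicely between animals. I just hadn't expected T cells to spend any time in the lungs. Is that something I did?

No, that is what intravenously injected T cells normally do. The lungs are the first capillary bed they meet after the tail vein, and the cells have to deform to squeeze through vessels narrower than they are. Many are held up briefly, particularly if they have been activated and are larger and stickier. Around half the dose there at 15 minutes is unremarkable, and moving on to the liver and spleen over the next few hours is the expected pattern.

Clumps or a badly damaged preparation would tend to give patchy lung hot spots that persist, or heavy liver uptake with little reaching the spleen, and significant emboli can cause labored breathing. You had 94% viability, a freshly strained suspension, comfortable mice and lungs that mostly cleared, so there is nothing here to troubleshoot.

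Your four-hour spleen measurement is fine to use, and the agreement between animals suggests your injections were consistent. Keep the preparation the same for the next run, and hold the interval between injection and scanning close to four hours, since the cells may still be redistributing then. In the write-up, you can simply describe it as transient first-pass lung retention.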